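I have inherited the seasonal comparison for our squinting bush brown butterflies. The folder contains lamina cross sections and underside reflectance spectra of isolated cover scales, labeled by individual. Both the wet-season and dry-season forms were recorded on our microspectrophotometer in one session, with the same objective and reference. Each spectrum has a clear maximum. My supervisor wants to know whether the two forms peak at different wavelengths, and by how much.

Do I need to convert between thickness and wavelength anywhere? That is where scale work gets awkward. Measured lamina peaks and troughs can land 40–80 nm to the red of a calculation using sections and an index of 1.56, as though there were another 20–25 nm of material. Tilt and metal coating don't account for it. If one form had only sections, I would have to check the offset with paired measurements here, particularly as other groups' findings are inconsistent.

But I have measured spectra for both forms, taken with identical optics. No calculated wavelength enters the comparison, so I have nothing to correct.

I'll locate each maximum with the same fitting procedure, then average the scales within each butterfly, because individuals are my independent replicates. After plotting those averages, I'll take the difference between the two forms' means and give a Welch 95% confidence interval, provided the distributions look reasonable. I'll report the peaks as measured and name the objective. The sections can stay in the folder for this question.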